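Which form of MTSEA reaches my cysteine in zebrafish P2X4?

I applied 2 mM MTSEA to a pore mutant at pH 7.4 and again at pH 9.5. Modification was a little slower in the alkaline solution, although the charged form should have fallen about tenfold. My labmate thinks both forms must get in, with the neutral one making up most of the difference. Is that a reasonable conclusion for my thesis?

Both measurements used the same millimolar total concentration, so you do not yet know whether the rate follows concentration at all. Modification can be nearly saturated there, perhaps because bound reagent waits for a slow movement that exposes the cysteine. Charged MTSEA alone could then explain your result, and extra thiolate at high pH would add little speed.

Add 0.1 mM runs at both pH values. Correct for rundown, measure after washout, and include intracellular cysteine to scavenge reagent crossing the membrane. Calculate the charged fraction from measured pH as 1/(1 + 10^(pH − 8.5)). The remainder is neutral.

For each form, plot the time constant against inverse concentration with a free intercept, following τ ≈ τmin × (1 + K/C). The intercept is the limiting time constant, and K gives half the maximal rate. Favor the form that puts all four conditions on one rising line in the right order, since the most dilute point can dominate the fit.

If neither works, examine cysteine ionization, hydrolysis and pH-dependent gating. Evidence for this saturation is limited, and even a clear intercept would not prove a conformational mechanism.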